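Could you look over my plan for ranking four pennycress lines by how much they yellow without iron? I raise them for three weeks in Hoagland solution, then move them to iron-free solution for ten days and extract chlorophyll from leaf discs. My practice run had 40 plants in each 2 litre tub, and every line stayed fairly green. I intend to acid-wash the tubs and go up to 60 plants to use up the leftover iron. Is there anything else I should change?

Try fewer plants first. In Arabidopsis, iron starvation induces IRT1, which admits manganese and zinc as well as iron, and NRAMP1, which admits manganese. The buildup of these metals appears to cause part of the yellowing. Plants sharing a tub each get less of them, so adding plants could make your leaves greener still.

Pennycress is a relative, but the evidence is limited to one Arabidopsis accession, so begin with a pilot.

1. Work out manganese and zinc per plant as concentration × volume ÷ plant number. Your plants have 50 ml each, which gives them one eighth of the supply at 400 ml.
2. Set up tubs of 5, 20 and 40 plants, giving 400, 100 and 50 ml each. Use several tubs per density, with iron-supplied controls for each density.
3. Leave out iron alone. Keep manganese and zinc at normal Hoagland strength, and provide enough sulphate, since sulphur shortage can also suppress yellowing.
4. Change all solutions on one schedule. The effect of renewal is untested, but skipping changes to exhaust iron may exhaust the other metals too.
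5. On day ten, punch discs from young leaves that formed during treatment, and extract them in pure acetone in the dark.
6. Read absorbance at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiply by the extract volume in ml and divide by total disc area.
7. Choose the density with the clearest loss relative to its controls, and use it for all four lines. If pennycress behaves like Arabidopsis, that will be five plants per tub. Gain replicates by adding tubs.

If symptoms remain faint, measure leaf manganese, zinc and iron before blaming dirty tubs. A greener leaf does not necessarily hold more iron.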